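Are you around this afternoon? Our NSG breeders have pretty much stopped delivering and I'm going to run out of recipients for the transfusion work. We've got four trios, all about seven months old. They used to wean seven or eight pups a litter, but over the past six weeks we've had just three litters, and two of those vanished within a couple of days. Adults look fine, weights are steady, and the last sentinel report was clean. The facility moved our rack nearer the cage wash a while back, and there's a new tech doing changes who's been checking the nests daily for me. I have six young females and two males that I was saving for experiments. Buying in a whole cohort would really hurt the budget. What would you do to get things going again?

I'd move the cages somewhere quiet, stop the daily nest checks and set up your young animals as breeders today. Noise and vibration from the cage wash are my first suspect, with nest disturbance adding to pup losses and age reducing fertility. Fixing all three together is quicker than testing each.

1. Ask for a spot away from the washer, doors and traffic. Compare your breeding records with the dates of the move and the tech's arrival. Fewer births after the move implicate location, while losses starting with the checks implicate handling.

2. Have the tech look through the cage wall without opening it, and avoid changes from a few days before birth until about a week after. Provide 8 to 10 g of nesting material and a shelter, and transfer the nest at changes.

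3. Make two new trios, or use all six females if your cage rules allow, separating them before delivery. Keep the males apart once mated. Expect litters in three to four weeks and six-week-old recipients in about ten weeks.

4. Keep the old trios for another month in the quiet spot, on irradiated breeder diet. Weigh the females at routine changes, since a gain of 2 to 3 g suggests pregnancy and helps separate failure to conceive from unnoticed litter loss. Retire those that produce nothing.

5. Have the facility check the light timer, stray light at night and temperature logs, since these can also change with a move.

If the young females aren't pregnant within a month, or undisturbed litters still vanish, ask the vet to examine the breeders and test them directly. Sentinels can miss opportunists that matter in NSGs. At that point, two replacement pairs would cost much less than a cohort.

To cover the gap, ask neighbouring labs about surplus NSGs of matching health status. Once things recover, start a fresh trio every couple of months so your breeders don't all age out together.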